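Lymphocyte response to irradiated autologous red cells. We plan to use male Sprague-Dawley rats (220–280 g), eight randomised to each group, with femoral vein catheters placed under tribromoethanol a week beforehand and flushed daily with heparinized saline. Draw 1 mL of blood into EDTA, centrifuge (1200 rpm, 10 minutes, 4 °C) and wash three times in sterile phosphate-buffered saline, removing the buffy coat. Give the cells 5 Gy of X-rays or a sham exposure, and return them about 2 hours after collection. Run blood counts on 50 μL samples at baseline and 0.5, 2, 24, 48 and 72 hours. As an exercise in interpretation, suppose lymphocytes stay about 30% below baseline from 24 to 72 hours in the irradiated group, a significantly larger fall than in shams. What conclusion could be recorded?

The conclusion to record is that reinfusing autologous red cells given 5 Gy of X-rays lowered circulating lymphocyte counts in these male rats more than reinfusing sham-exposed cells did. Counts remained about 30% below baseline from 24 to 72 hours. The effect attributable to irradiation is the difference between the two groups' changes, which should be entered with its confidence interval.

The procedure itself could lower lymphocytes, because washing can damage some red cells and handling releases corticosterone, which moves lymphocytes out of the blood. To explain this result, however, those effects would have to be greater in the irradiated group for a reason other than irradiation. The rats were randomised, and both groups had the same surgery, heparin flushes, blood withdrawal, washing, two-hour delay and reinfusion. Whatever fall these steps cause is already present in the shams. If irradiation makes the cells less tolerant of handling, that is part of the treatment's effect.

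The procedural burden is also small. A 250 g rat has roughly 16 mL of blood, so the draw removes about 6%, with the red cells then returned, and the six samples total only 0.3 mL. The animals have had a week to recover from surgery, and lymphocyte shifts after brief stress usually resolve within hours to a day. The additional fall, sustained through three days, can therefore be attributed to irradiation of the reinfused cells.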